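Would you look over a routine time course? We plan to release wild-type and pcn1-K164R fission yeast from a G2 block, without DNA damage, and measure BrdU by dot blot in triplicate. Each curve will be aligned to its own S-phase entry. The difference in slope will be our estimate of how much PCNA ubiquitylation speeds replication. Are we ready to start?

People will ask about unequal release times, but aligning to entry handles that. I'm more interested in your assumption that the mutant has lost just one ability. Changing a shared part often breaks something else, and the measurement lumps the losses together. Structural biologists add prolines to deny a herpes protein its spent shape and lose its native shape too, probably since both contain a straight helix.

If K164R also hampers PCNA's normal work, your slopes will show an acceleration that ubiquitin doesn't provide. That probably does happen: the allele can slow bulk incorporation and lower bound Polε, yet cells lacking the ubiquitin ligase Rad18 are close to normal on both counts.

The picture across labs is mixed, so add rad18Δ and rad18Δ K164R before starting. Call slowing ubiquitin-dependent only if both single mutants show it and the double is no slower. Also save DNA for BrdU sequencing, and compare rad18Δ with wild type at one-quarter, half and three-quarters completion. Look for delays in late regions between origins, with early origins keeping pace.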